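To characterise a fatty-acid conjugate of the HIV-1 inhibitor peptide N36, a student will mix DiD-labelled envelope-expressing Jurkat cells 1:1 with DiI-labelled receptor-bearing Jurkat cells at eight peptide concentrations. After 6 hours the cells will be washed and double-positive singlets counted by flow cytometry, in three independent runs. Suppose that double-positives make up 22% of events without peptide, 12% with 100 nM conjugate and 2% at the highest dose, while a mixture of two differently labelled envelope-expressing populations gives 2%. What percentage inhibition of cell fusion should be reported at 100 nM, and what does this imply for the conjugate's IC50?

The envelope-only mixture sets a 2% background from coincidence, sticking and nonspecific dye transfer. The usable signal is therefore 20 percentage points without peptide and 10 at 100 nM.

Hemifusion could transfer dye without joining cytoplasms. To distort the potency substantially, a large share of those remaining 10 points would have to come from cells stalled after lipid mixing. However, N36 interferes with gp41 folding into the six-helix bundle that drives membrane merger, and the highest dose returns the signal to background. There is thus no peptide-resistant pool of dye-exchanging cells. A modest difference from a content-mixing IC50 remains possible, but nothing here suggests a large one.

Peptide could also run out. At 100 nM there are about 6 × 10¹³ molecules per mL, or roughly 60 million per cell assuming a million cells per mL. That far exceeds plausible envelope numbers, so target binding will not exhaust it. Membrane partitioning is part of the conjugate's action, making the potency a nominal concentration at the chosen density.

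Finally, fusion merges two events into one. For pairwise fusion, signals of 20% and 10% correspond to about 0.17 and 0.09 fusions per starting cell, giving roughly 45% inhibition. That correction is minor, and with most cells unfused, partners are unlikely to be exhausted within six hours.

The reported inhibition should be (22 − 12)/(22 − 2) = 50%. This implies an IC50 of about 100 nM in this dye-mixing fusion assay, to be refined by fitting all eight concentrations.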